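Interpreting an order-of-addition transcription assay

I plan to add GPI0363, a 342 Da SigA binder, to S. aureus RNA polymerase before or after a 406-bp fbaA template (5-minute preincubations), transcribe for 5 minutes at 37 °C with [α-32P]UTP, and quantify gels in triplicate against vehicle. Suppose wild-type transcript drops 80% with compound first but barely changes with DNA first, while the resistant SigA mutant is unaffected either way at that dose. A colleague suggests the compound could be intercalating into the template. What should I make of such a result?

The telling detail is that the resistant SigA mutant transcribes normally on the same template at the same compound concentration. Any intercalation would occur equally in the wild-type and mutant reactions, since the DNA is identical and only the protein differs.

Your colleague's idea is reasonable in principle, because small aromatic molecules can intercalate and suppress transcription. Order of addition alone would not quite exclude it, since a polymerase already bound to the promoter might tolerate a DNA ligand better than one still trying to bind. But for intercalation to explain your result, it would have to distort the template enough to remove 80% of wild-type transcription while leaving the mutant untouched. It would also have to spare elongation in the DNA-first reactions, where most of the 406 bp remains exposed to compound. A SigA mutation is very unlikely to confer complete immunity to a generally obstructed template, whereas it readily explains resistance to a known SigA binder. Intercalation is therefore not a credible explanation at this dose.

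The order effect then tells you when the compound acts. During preincubation with DNA, the holoenzyme binds the promoter and can form an open complex. Strong inhibition with compound first, and little with DNA first, means that the compound must reach the enzyme before that complex forms. Afterwards, its binding site is presumably hidden, or the step it blocks has already passed. An inhibitor of nucleotide addition or elongation would generally work in either order.

If the triplicates agree and each enzyme is compared with its own vehicle control, you can conclude that GPI0363 inhibits transcription through SigA at an early stage of initiation, most likely by preventing formation of a productive promoter complex, with little effect on complexes already formed.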